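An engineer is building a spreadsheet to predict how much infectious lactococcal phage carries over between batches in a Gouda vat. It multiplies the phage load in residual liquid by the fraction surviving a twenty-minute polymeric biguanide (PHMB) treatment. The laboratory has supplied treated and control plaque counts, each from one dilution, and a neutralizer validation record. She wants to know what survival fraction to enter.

Compare titers across several contact times and dilutions before entering any fraction. The reason follows from how plaques arise.

Suppose C phages per mL are exposed and a fraction f remains infectious. PHMB can bind survivors into aggregates, each producing one plaque. With m survivors per aggregate, the measured titer is T = Cf/m, so f = mT/C. Entering T/C assumes m = 1 and could understate carryover m-fold. Neutralizer validation cannot test that assumption, because its phages never encounter active PHMB.

If aggregates form or disperse, m changes between samples, which suggests the following test.

1. Expose at least 10⁷ plaque-forming units (PFU) per mL in 1% whey to several doses, including label strength, alongside water. Perform three independent trials.
2. Sample before addition and at 2, 10, 20 and 30 minutes. Dilute immediately 50-fold into validated neutralizer, keeping mixing and holding identical.
3. Plate consecutive tenfold dilutions beyond the first expected blank, because dilution may release phages.
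4. For each, calculate T = plaques × 50 ÷ (mL plated × dilution), writing dilution as a fraction.
5. With constant m, equal volumes of adjacent dilutions split their N total plaques 10:1. The weaker should hold N/11, with binomial standard deviation √(N × 1/11 × 10/11), or 0.29√N. Check each pair.
6. Since f cannot increase, check that T never rebounds beyond the water control's scatter.

If either check repeatedly fails, aggregation is suspected and f is not quantifiable. Use the highest well-supported titer at or after twenty minutes to calculate minimum carryover only.

If both pass, enter T/C labeled as the PFU fraction remaining, because stable aggregates also pass. Evidence for aggregation is qualitative, with no measured m or validated dispersal treatment. Seek electron microscopy of treated and untreated phage, where intact clusters suggest aggregation and empty heads or broken tails show destruction. Repeat with several plant isolates before relying on the forecast.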